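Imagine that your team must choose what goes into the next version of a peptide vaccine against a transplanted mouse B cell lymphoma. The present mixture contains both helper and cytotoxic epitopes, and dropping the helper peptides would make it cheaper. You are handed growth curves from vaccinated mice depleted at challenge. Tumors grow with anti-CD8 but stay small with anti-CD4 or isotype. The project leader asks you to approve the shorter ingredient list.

A small tumor in an antibody-treated mouse can mean that immunity survived, or that the antibody itself held the tumor back. Your ingredient list depends on which is true. If this lymphoma displays CD4, you might have removed valuable helper cells and treated the cancer with the same injection. An isotype doesn't bind CD4, so it cannot settle the matter, and neither can proof that the T cells vanished.

You may object that this is a B cell tumor. But cancers express markers outside their lineage. The myeloma MOPC315 has been described as CD4-positive and sensitive to anti-CD4. Support for that is sparse, which is why you look for yourself.

So begin at the cytometer. Put both depleting clones on the actual challenge stock, and on tumor harvested from untreated animals with host lymphocytes excluded. You need a live-dead dye, Fc block, an isotype, and splenocytes to prove that the stain works.

Next, ask whether antibody slows the tumor relative to isotype without any vaccine. It might do so by removing regulatory T cells, but slowing that remains in T cell-deficient hosts points toward the tumor itself.

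Suppose the stain is positive. Earlier depletion is no safe escape, because antibody stays around. Make a target-negative lymphoma, and show that it still grows, still yields to vaccination and escapes the direct effect. Or move negatively selected T cells from vaccinated and control donors into naive mice, including or omitting the subset. Or use genetically deficient mice, accepting altered priming. Each option needs validating.

Suppose it is negative. Then run all four combinations of vaccine or control and antibody or isotype, dosing to verified depletion. Take control minus vaccinated mean log burden under each antibody condition. The isotype gap minus the depleted gap is the subset's contribution, provided depleted controls grow easily detectable tumors. Don't trust this subtraction to undo direct killing.

What do you tell the project leader today? The CD4 role is undetermined, and depletion at challenge never tested help during priming anyway. The helper peptides stay for now.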